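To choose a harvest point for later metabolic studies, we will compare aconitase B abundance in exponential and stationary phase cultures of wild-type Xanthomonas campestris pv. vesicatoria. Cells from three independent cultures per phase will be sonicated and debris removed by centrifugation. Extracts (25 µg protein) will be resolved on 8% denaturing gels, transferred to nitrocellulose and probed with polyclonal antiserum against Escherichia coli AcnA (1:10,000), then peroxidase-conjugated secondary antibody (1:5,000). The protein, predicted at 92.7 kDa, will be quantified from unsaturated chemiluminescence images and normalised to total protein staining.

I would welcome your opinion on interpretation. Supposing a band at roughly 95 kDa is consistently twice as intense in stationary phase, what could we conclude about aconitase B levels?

Three independent cultures, unsaturated images and total protein normalisation should be adequate to detect a consistent twofold difference in a band. The interpretation depends on which protein that band contains.

Using an antiserum across species is often fine when the target is well conserved. Here, however, the antiserum was raised against AcnA, and the intended target is AcnB. Although they catalyse the same reaction, these proteins are only distantly related, with low sequence identity and a different domain order. Xanthomonas also has its own AcnA-type proteins, which this antiserum is much more likely to recognise.

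Size offers little reassurance. AcnA-family proteins are roughly 95–100 kDa, and an apparent mass on an 8% gel cannot reliably distinguish them from a 92.7 kDa protein. The direction of the change also fits AcnA: in E. coli, it is induced by stress and stationary phase, whereas AcnB is the main enzyme during exponential growth. If Xanthomonas behaves similarly, the band could double while AcnB stays constant or falls, leading you to the wrong harvest point. Further replicates would reproduce the same misassignment.

I would keep the culture design but measure AcnB with a specific antibody, a tag at the native acnB locus, or targeted mass spectrometry of unique peptides. For a blot, confirm that the band disappears in an acnB deletion strain, or is absent from the untagged parent if you use a tag. Total aconitase activity would not resolve the question, because both isoenzymes contribute.

As designed, the result would show that an anti-AcnA-reactive protein, most probably an AcnA-type aconitase, is about twice as abundant relative to total extracted protein in stationary phase. It would support no conclusion about aconitase B levels.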